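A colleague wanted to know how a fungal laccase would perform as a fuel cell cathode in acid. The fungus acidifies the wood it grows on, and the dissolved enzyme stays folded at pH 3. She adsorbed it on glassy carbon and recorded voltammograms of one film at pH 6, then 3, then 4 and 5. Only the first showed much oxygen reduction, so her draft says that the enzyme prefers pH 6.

Curves like these can arise when one acid exposure permanently inactivates a film, spoiling every later reading. An electrode may distort a protein at a pH it tolerates in solution, although that mechanism is unproven. She should start fresh films at pH 6, take each to one slightly lower pH than the last, and bring it back. Dividing final by initial background-subtracted current gives the recovery, to be compared with a film given identical swaps at pH 6. Her profile should include only pH values where recovery matches that control, and it applies only to this carbon.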